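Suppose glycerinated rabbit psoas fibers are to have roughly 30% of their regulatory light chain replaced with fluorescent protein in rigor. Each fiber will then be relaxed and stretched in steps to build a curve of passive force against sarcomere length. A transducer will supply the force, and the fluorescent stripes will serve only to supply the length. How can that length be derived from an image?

Measure the repeat distance of the ordinary intensity profile. The reason follows from how the image forms.

Assume that sarcomeres in the field share a length L and a labeling pattern, so that label density obeys ρ(x + L) = ρ(x). The microscope convolves this with its point spread function, taken to be constant across the field, giving I = PSF ⊗ ρ. Shifting the input of a convolution shifts its output equally, so I(x + L) = I(x). No step requires ρ to be uniform within a sarcomere.

Indeed, partial rigor exchange in psoas makes light chain brightest near the thick filament's center. Results vary between labs, so anyone comparing zones should check their profile against a blurred, uniformly labeled model and take structure from intensity-normalized orientation. Here, however, the fluorescence supplies only the spacing, which is the same whichever zone is brightest.

Calibrate the pixel size, draw a profile along the fiber, and measure the distance D between equivalent features N full sarcomeres apart. Use L = D/N, with no labeling correction.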